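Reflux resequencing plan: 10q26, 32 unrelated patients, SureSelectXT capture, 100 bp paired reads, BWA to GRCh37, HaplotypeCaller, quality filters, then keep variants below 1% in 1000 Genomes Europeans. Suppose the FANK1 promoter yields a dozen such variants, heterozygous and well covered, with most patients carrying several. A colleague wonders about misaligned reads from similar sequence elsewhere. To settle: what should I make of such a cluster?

Start with how many rare alleles you would expect. A dozen variants, each below 1%, should give at most about 0.24 alleles per person, or roughly eight across your 32 patients. If most patients carry several, you have around ten times that. A shared risk haplotype could do this, but it would imply an extraordinarily strong effect for a condition as genetically heterogeneous as reflux.

Your colleague's explanation fits much better. The 5′ end of FANK1 lies in duplicated sequence, with closely related copies that are not properly represented in GRCh37. Capture baits will recover those copies, and BWA, lacking their true location, will place the reads on FANK1. Differences between copies then look like heterozygous variants recurring in unrelated people. Your quality filters offer little protection, because the bases are read correctly, the extra copies increase coverage, and mapping quality can be high when the reference offers no competing site.

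The frequency filter does not rescue the finding either. Sites in such regions are often excluded or poorly called in 1000 Genomes, so a missing entry can pass as a rare allele even when nearly everyone carries the sequence.

I would read this cluster as a paralogue mapping artefact and keep it out of any burden test or candidate list. To confirm that, look for excess depth, allele fractions away from 50%, an absence of alternate homozygotes, and several variants travelling together on the same reads. Then realign to T2T-CHM13, where I expect those reads to move elsewhere and most calls to vanish. Unaffected samples put through the same capture and pipeline should show the same cluster. Pursue only variants that survive realignment and long-range PCR anchored in unique 10q26 sequence, since ordinary short-amplicon Sanger sequencing may co-amplify the copies and falsely confirm them.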